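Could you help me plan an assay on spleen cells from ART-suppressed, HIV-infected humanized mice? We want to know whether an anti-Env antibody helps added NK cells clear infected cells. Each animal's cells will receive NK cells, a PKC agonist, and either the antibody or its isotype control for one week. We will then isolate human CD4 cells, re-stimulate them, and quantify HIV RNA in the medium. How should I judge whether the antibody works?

Re-stimulated RNA can fall after PKC agonist exposure alone, which may leave your antibody little to reduce relative to its isotype. This rests on limited human data, so check it in every mouse.

Add replicate vehicle and agonist-only cultures, both containing NK cells, and re-stimulate all arms identically. Calculate agonist-only RNA divided by vehicle RNA, flagging drops beyond replicate variation by a predefined rule. Then calculate 100 × (1 − antibody/isotype). In flagged mice, an absent reduction leaves killing unresolved. Report all mice, combined and by flag, and budget for extra samples.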